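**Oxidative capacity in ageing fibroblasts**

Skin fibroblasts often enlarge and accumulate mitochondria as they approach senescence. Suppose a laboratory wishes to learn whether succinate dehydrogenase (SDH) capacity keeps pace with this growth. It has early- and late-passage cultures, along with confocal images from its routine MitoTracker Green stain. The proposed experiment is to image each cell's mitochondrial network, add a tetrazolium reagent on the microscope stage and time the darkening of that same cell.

The choice of label matters most. Even 15 minutes in 200 nM MitoTracker Green can diminish maximal SDH activity. The loss survives extensive washing and occurs although an artificial carrier bypasses the respiratory chain. Binding to mitochondrial thiols is one unproven explanation. The proposed sequence could thus make mitochondria seem less capable than they are, while giving reproducible, linear traces. Matrix-targeted GFP causes no detectable loss and should be used instead.

**Labelling.** Incubate adherent cultures for 24 hours at 37 °C in growth medium with CellLight Mitochondria-GFP, dosed as the manufacturer directs, and wash with PBS.

**Volume.** Choose separate, evenly labelled cells and acquire 0.5 µm confocal sections. After deconvolution and thresholding, express mitochondrial volume as a fraction of cell volume. Keep one label for all passages. GFP gives larger fractions than MitoTracker Red, and which is more accurate is unsettled.

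**Reaction.** Apply 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate buffer (pH 7.4, 22 °C). Establish by titration that succinate is saturating. Record calibrated optical density (OD) at 570 nm at 15-second intervals, omitting the nucleus, and fit the linear portion of about eight minutes.

**Calculation.** Subtract the succinate-free slope, then use:

Activity per mitochondrial volume = (net ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × L × volume fraction).

Here L is optical slice thickness in centimetres, provided OD is shown to scale with it.

**Controls.** Knowledge of these label effects is slim and comes from airway muscle. In fibroblasts, compare 20–30 labelled, imaged cells with an equal number of unlabelled cells at each age. Any rates already obtained after dye loading should be remeasured in unlabelled sister cultures, because no general correction exists. Where transduction is impractical, separate stained and unstained dishes supply average volume and activity, respectively.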